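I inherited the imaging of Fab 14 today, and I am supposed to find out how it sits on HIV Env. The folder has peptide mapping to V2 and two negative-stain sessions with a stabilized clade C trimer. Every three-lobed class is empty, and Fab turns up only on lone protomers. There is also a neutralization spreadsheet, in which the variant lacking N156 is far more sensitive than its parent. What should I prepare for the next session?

I need an N156Q trimer with the remaining stabilization untouched. Better neutralization without that glycan suggests my Fab needs the occluded-open state, with protomers rotated apart but still assembled. Those lone protomers therefore don't prove destruction, and more grids of closed trimer would probably stay empty. Loosening the apex could make whole complexes visible, though precedent is thin.

I'll test PGT145 binding before purifying with it, since some N156 mutants bind poorly and give more non-native particles. My fallback is 2G12, if it binds. After size exclusion, I'll add Fab only once EM shows intact trimers.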